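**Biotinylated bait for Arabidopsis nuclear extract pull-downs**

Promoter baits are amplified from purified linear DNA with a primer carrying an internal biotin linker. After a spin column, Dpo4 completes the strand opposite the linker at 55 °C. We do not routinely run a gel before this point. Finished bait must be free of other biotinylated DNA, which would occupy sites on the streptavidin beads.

1. Column-purify straight after fill-in to remove Dpo4 and dNTPs. Otherwise, cooling to 37 °C lets Dpo4 extend leftover primers into dimers that Exonuclease I cannot digest. Brief heating will not inactivate Dpo4. Skip this step only if a sensitive denaturing gel shows no primers.
2. Add ThermoPol buffer to 1X, because digestion needs magnesium.
3. Destroy the primers with Thermolabile Exonuclease I, using 0.5 µl per 100 µl for 4 minutes at 37 °C.
4. Heat at 80 °C for 1 minute to stop digestion, then repurify.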